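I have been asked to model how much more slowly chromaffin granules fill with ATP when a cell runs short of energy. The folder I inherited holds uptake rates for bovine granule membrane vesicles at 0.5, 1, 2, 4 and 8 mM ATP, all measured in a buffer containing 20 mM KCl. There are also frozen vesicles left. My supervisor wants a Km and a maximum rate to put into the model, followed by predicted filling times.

What catches my eye is that ATP spans a sixteenfold range while chloride never moves. Uptake rises and then falls with chloride, and the peak climbs from about 5 mM at 1 mM ATP to perhaps 10 to 20 mM at 4 to 8 mM ATP. The low-ATP samples were therefore probably inhibited, while the high ones sat near their best. A Km from this folder applies only at 20 mM chloride, and my filling times would inherit that restriction. I need to thaw those vesicles.

First, I will maintain each ATP level with creatine phosphate and creatine kinase, since little accumulates without regeneration. Pyruvate kinase is out, because roughly 20 µM phosphoenolpyruvate halves uptake.

Second, I will list every anion. About 3 mM sulfate or phosphate also costs half the uptake, and bromide acts like chloride at lower concentrations. I will add magnesium as acetate and balance salts with gluconate.

Third, at each ATP level I will run 0, 2, 5, 10, 15, 20, 30, 50 and 100 mM chloride. I will subtract matched concanamycin blanks, because some 40% of the signal can be pump-independent.

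Fourth, I will locate the peaks and fit optimal chloride = a + b × [ATP], staying within my measured range. Curves scaled to their own peaks should move rightward as ATP rises.

Fifth, I will follow membrane potential with oxonol V. I expect most of that signal to survive where uptake collapses, so I should not model the collapse as lost driving force or expect ammonium to reverse it.

Sixth, I will check that substantial uptake remains in chloride-free potassium acetate with nigericin. The model should not make chloride essential.

Then I can calculate filling times from rates at the chloride concentration we assume for the cell. I will keep the relationship empirical, because its cause is unknown and free magnesium may contribute.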